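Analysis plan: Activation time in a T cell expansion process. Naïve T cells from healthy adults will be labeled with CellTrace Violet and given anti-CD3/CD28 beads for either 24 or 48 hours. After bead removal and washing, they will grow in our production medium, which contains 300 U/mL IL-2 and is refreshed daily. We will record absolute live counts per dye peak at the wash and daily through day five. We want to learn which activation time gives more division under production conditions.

A hasty average over all harvested cells would overstate division, since a founder that divides four times can contribute sixteen cells. We will apply the usual cohort correction. For N_i live cells in generation i, C_i = N_i/2^i, and mean division number is Σ(i × C_i)/ΣC_i.

We considered whether bead withdrawal calls for special culture conditions. It does when the aim is to isolate the divisions programmed by the initial stimulus. IL-2 and CD25 must then be blocked, and about 30 U/mL IL-2 is added alongside the antibodies because blockade alone leaves too few survivors for late estimates. Our cells, however, receive abundant IL-2 every day, and the division it drives is part of the process being evaluated. They face no IL-2 deprivation, and blockers would change the quantity we want.

We will therefore analyze the production cultures as they are. Activation times will be compared within each donor at equal times from first bead contact. We will report paired differences in mean division number with confidence intervals, along with ΣC_i relative to its value at the wash to describe survival.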